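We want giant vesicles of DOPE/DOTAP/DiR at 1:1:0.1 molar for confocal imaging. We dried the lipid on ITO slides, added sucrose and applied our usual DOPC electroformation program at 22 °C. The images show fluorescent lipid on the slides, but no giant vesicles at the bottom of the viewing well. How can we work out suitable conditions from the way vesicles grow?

Start with the film. Vesicles grow when water separates stacked bilayers, so those bilayers must be both fluid and free to part. Exceeding the chain-melting temperature ensures only fluidity.

Next, calculate the dye fraction: 0.1/2.1 is about 5 mol%. Equimolar DOPE/DOTAP alone is lamellar, but this much aromatic dye promotes connections between bilayers from about room temperature upward. Connected layers should resist separation, which would explain why plasma cleaning and stronger fields alone fail. Near 4 °C, the complete mixture is lamellar.

It follows that you should **swell at 3 ± 1 °C**. Spread 15 µL of 1 mg/mL lipid in chloroform on nitrogen-plasma-cleaned ITO and vacuum-dry for 15 minutes. Add a 1 mm spacer and 150 mM sucrose, then electroform cold for three hours. Step the amplitude above your DOPC setting in successive cold runs. Transfer into osmotically matched glucose on avidin-coated glass, and count settled vesicles after 30 minutes at 20 °C.

The mechanism is inferred, and the temperature is a working value. Check the benefit by changing only the swelling temperature.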